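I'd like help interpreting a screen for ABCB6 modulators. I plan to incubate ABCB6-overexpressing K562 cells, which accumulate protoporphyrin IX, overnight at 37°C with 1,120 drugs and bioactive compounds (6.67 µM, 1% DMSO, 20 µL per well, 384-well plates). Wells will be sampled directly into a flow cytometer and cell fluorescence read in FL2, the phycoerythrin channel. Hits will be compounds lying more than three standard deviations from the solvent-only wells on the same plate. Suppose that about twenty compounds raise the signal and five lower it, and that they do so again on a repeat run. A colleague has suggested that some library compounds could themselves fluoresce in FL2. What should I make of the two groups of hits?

I first ask what FL2 sees. It typically collects around 585 nm, whereas protoporphyrin IX emits mainly near 635 nm, so the baseline may owe much to zinc protoporphyrin and autofluorescence. An anthracycline or similar dye accumulating overnight from 6.67 µM could easily rival that signal. Twenty hits are under 2% of the library, so fluorescent compounds could explain many, and would repeat perfectly.

Next I consider what else the drugs do to cells. Detergent-like or cytotoxic compounds can release porphyrin or shrink cells, lowering fluorescence, while arrest enlarges cells and raises it. Five toxic compounds among 1,120 would be unremarkable.

The DMSO is matched in controls, and polystyrene binding would mostly hide hits. However, 20 µL wells can evaporate appreciably overnight, so I would check for clustering at plate edges, although humidified, sealed plates should limit this.

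I would read the twenty as probably dominated by compound fluorescence, as your colleague suspects, and the five as better candidates that may simply be toxic. Neither group yet demonstrates ABCB6 modulation. Retest both in rearranged wells with viability and scatter gating, alongside empty-vector cells and cells depleted of porphyrin with succinylacetone, where a persisting increase indicates interference. Confirm survivors by porphyrin HPLC and an ABCB6 transport assay.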